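Enzymatic tagging is meant to map the accessible stretches of a genome. The 37 °C reaction that suits unfixed nuclei gives weak promoter signal in formaldehyde-fixed ones, which do better at 55 °C. Heat worsens the unfixed samples, possibly because they lack protective crosslinks.

The repair enzyme APE1 cuts DNA where a base is missing. If a peptide is attached there, the site seems resistant in standard buffer, yet it is slowly cut with less magnesium and mild acidity, for unknown reasons. Both materials are underrated by conditions inherited from another.

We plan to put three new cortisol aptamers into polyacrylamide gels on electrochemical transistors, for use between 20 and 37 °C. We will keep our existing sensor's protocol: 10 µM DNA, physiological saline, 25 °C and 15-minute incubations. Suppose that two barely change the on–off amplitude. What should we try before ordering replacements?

These newcomers also inherit another molecule's settings, so weakness may only mean distance from their own working range.

| Case | Newcomer | Inherited setting | Mistaken verdict |
|---|---|---|---|
| Tagging | Fixed nuclei | 37 °C | Poor sample |
| Repair | Peptide-bearing site | Standard buffer | Resistant |
| Sensor | New aptamer | 25 °C | Nonbinder |

The sensor has a further property that must simply be learned. Its signal can fade and then reverse with temperature while the aptamer still binds, probably because binding refolds the DNA differently. Cortisol's neutrality is no reason to give up, since dilute gels evidently sense it through capacitance.

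Retest all three at controlled temperatures of 18, 21, 25, 30, 35 and 37 °C, with fresh blanks and nonspecific DNA controls. Record polarity at each, and use calorimetry at any null to distinguish silent binding from none. Keep a candidate whose signal stays strong without reversing across your range.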